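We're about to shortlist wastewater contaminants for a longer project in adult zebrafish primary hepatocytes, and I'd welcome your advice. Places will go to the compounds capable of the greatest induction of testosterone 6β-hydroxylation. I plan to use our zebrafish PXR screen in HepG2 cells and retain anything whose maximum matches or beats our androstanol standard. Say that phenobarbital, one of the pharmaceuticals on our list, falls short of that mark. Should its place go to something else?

Keep phenobarbital. Despite its smaller reporter peak, its maximal 6β-hydroxylation in zebrafish hepatocytes is about double that of your standard. Your cutoff would discard just the sort of compound you want, so add a short hepatocyte run before allocating places.

Use 24-well plates with Matrigel (1:47), 500,000 cells per well and a temperature of 26°C. Give each candidate a full concentration series for 48 hours, accompanied by vehicle and viability controls.

The screen remains a good guide to dosing phenobarbital and androstanol. Set the middle of the androstanol series near 20 μM and its upper end near 200 μM. For phenobarbital, continue to about 3 mM. That is far above wastewater levels, but your criterion is maximal induction, and it takes roughly 0.9 mM to get even halfway there. A typical screening limit of 100 μM would miss most of the response.

Measure testosterone 6β-hydroxylation, express each maximum relative to androstanol in the same cell preparation, and award the places in that order.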